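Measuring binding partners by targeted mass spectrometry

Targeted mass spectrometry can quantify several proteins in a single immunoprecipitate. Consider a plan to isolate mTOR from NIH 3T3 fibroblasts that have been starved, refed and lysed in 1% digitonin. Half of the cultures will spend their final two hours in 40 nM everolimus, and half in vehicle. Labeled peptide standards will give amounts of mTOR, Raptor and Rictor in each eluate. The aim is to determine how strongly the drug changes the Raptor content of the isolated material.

Peptide standards correct for variation in measurement, but the analyst must still account for how much material the beads captured. Rictor is a tempting reference because brief everolimus treatment spares mTORC2 signaling. In this preparation, however, the drug reduces recovery of Rictor as well as Raptor. That change is already present in the eluate, so a mass spectrometer inherits it just as a blot does. If the two partners fell by the same fraction, their ratio would suggest that nothing had happened.

The proper denominator is the bait. For every eluate, divide the amount of Raptor by the amount of mTOR, and do likewise for Rictor. Then divide each treated ratio by its refed vehicle counterpart. Both results are expected to lie below 1. A proportional decline in all three proteins calls for a check of capture and extraction.

Reserve some of each lysate for phospho-S6 and phospho-AKT S473 blots, since complex composition does not reveal kinase output. Where Rictor is lower and phospho-AKT is maintained, report reduced recoverable mTOR-Rictor association with preserved signaling to AKT.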